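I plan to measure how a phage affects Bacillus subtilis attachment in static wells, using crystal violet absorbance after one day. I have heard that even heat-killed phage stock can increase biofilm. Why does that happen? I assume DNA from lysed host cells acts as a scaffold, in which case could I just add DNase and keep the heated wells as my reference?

The cause is unknown, so you cannot rely on DNase to remove the effect. The apparent increase comes from heated Thanatos stock on young Shewanella oneidensis biofilms. Its size is unsettled and results vary between laboratories, so test your Bacillus preparation directly.

The calculation needs no mechanism. Wells given plain medium produce a blank-corrected signal U. Heated stock changes that signal to H, and live stock changes it to P. It follows that:

P/H = (P/U) ÷ (H/U).

Thus a heated reference divides the live preparation's effect by H/U, whatever produces that factor. When it exceeds one, gains are understated and losses overstated. When H exceeds P and P exceeds U, a true gain reads as a loss.

Measure all three terms in three independent experiments at your intended dose and timing. Use equal volumes, with heated stock diluted like the live stock and shown to form no plaques. Report P/U and H/U. If H/U remains around one, you may keep your heated reference. If not, present both comparisons and draw your conclusion from P/U.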